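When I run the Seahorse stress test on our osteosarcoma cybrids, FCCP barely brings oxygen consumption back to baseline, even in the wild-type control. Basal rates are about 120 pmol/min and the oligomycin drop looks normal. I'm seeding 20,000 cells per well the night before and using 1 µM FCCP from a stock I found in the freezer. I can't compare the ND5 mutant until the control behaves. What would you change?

I'd replace the FCCP and titrate it, since an old stock or the wrong dose is the likeliest problem. Make 10 mM in dry DMSO and freeze single-use aliquots. On wild-type cells, test final concentrations of 0.125, 0.25, 0.5, 1 and 2 µM, with the old stock alongside. A response that keeps climbing means you need more, while a brief rise followed by a fall means too much.

If that doesn't solve it, check these in order:

- The cells may lack substrate. Use fresh assay medium at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Leave out serum and BSA, which bind FCCP.
- Oligomycin can suppress the subsequent maximum in glycolytic cells. Include wells without it, and measure the maximum that way if they respond better.
- Cells may be crowded or lifting. Inspect the wells afterwards and compare 10,000, 15,000 and 20,000 cells if you're using a 96-well plate.

BAM15 is a good fallback uncoupler because it has a wider working range. If both peak near baseline, your control may simply have little spare capacity, which is plausible in 143B cybrids, and you can still compare basal and ATP-linked respiration. Titrate the ND5 mutant separately, since its optimum may differ, and normalise to cell counts.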